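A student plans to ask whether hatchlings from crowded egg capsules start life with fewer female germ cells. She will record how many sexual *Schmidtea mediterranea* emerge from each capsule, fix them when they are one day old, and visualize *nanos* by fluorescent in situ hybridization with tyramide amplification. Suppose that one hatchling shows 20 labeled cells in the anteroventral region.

**1. Should she record 20 female germ cells?**

No. At this age and position, about 60% of *nanos*+ cells lack detectable *piwi-1*, which germ cells and neoblasts express. She should expect only around 20 × 0.4 = 8 cells to carry both. The other dozen or so are most plausibly not part of the germline.

**2. Would the germline marker *klf4l* give her a better count?**

It would not. Although the extra cells are negative for *klf4l*, so are nearly half of the female cells that express both *nanos* and *piwi-1*. Using it alone, or requiring it alongside the pair, would discard those too.

**3. What should she do before comparing capsules?**

She should stain several day-old hatchlings for *nanos* and *piwi-1* and measure the anteroventral overlap herself, since it could vary with the sensitivity of her stain. She should read each confocal channel independently and make sure that neoblasts at matching depth are clearly *piwi-1*+. If many cells carry *nanos* only, she should report them as unidentified and begin by relating double-positive counts to capsule crowding.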